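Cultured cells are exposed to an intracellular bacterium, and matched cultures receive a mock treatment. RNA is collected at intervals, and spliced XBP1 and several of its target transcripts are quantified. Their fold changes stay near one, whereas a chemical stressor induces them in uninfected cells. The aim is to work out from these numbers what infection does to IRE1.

Every measured transcript lies downstream of two enzymes, IRE1 and the ligase RTCB. To a first approximation:

Spliced XBP1 production = IRE1 cleavage rate × fraction of cut RNA rejoined.

Production therefore tracks cleavage only while the second factor holds steady. If infection removes RTCB, more cutting need not yield more product. Target transcripts inherit this ambiguity, and an uninfected control cannot resolve it. Moreover, signalling from phosphorylated IRE1 to JNK appears nowhere in the equation.

We thus need a measurement upstream of ligation, which Ser724 phosphorylation provides. Dividing by total IRE1 corrects for abundance, and dividing by simultaneous mock corrects for baseline:

R = (phospho/total IRE1, infected) ÷ (phospho/total IRE1, mock).

Because the signal may peak early, prepare immunoblot lysates with phosphatase inhibitors at 1, 4, 8 and 24 hours. Probe RTCB and phospho/total JNK too. Knock down IRE1 to confirm band identity and test whether JNK depends on it.

An R reproducibly above one indicates activation without proving cleavage, so splicing keeps its own score. Experience across labs is mixed, so compare both readouts before assuming they diverge in your system.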